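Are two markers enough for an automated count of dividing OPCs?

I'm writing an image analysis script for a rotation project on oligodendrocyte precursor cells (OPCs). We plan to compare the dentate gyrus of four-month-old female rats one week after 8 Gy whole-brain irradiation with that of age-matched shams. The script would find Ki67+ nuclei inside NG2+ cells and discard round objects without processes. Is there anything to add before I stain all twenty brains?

Add Iba1, which costs little. In adult male rats, dividing microglia can label for NG2, and some probably carry the protein themselves. Most stay ramified, so a roundness filter lets them through. In young adult males, they increase about eightfold a week after 10 Gy. Your females at 8 Gy could show a similar overlap and an inflated OPC response.

Triple-stain a few brains from each group first, including single-stain controls and a no-NG2-primary control. Take confocal slices 0.5 µm apart and have the script flag Ki67+ nuclei encircled by Iba1+ cytoplasm, then verify its calls by eye.

For each group, compute c as flagged NG2+/Ki67+ cells divided by all NG2+/Ki67+ cells. Your corrected fold change is the pooled one times (1 − c_treated)/(1 − c_sham).

If both values are tiny, run the original script. If either is appreciable, start by filtering out flagged cells, check on spare sections that PDGFRα labels the cells you keep and not those you remove, and export both counts.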